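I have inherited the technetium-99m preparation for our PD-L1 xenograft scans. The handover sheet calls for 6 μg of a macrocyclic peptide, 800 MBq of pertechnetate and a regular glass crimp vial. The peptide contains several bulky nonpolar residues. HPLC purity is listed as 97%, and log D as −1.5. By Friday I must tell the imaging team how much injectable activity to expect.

That log D tempts me to dismiss sticking, but the nonpolar residues are still there. Glass could hold over 80%, at least double what I might guess from surface capacity. I will pencil in less than 160 MBq before decay.

I'll try 15 μg in a silanized vial alongside the inherited recipe, counting each withdrawn solution and empty vial, since my loss figure is only weakly supported. Added carrier may even help, because tumor uptake can be greatest at middling molar activity. I'll verify that by biodistribution before fixing the recipe.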